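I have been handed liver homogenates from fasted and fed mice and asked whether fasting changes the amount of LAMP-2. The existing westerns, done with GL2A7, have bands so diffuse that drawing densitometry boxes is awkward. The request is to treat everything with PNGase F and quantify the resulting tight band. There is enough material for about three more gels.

Sharpening the band helps only if I can still see it. With GL2A7, I should expect the mouse LAMP-2 signal to vanish on digestion. Its epitope might need a glycan, or might be spoiled when the enzyme turns glycosylated asparagine into aspartate. Either way, an empty lane would say nothing about how much protein a liver contained.

Since the question is abundance, I can keep GL2A7, leave the homogenates undigested, and integrate each whole smear within the linear range, normalizing to total protein.

If a compact band is really wanted, I need an antibody proven to recognize LAMP-2 without its N-glycans. A tail antibody might serve, although it could narrow my measurement to one isoform.

Reports on GL2A7 are sparse and inconsistent, so my first gel will be a test. I will split pooled homogenate into enzyme and enzyme-free reactions, handle them identically, and try both antibodies. If GL2A7 sees only the mock while the other finds a digested band around 40-50 kDa, I have confirmed lost recognition.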